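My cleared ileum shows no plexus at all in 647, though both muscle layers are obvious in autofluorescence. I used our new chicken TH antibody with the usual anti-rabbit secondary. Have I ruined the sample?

Almost certainly not. An anti-rabbit secondary won't recognise chicken IgY, so your TH antibody is probably still bound and just needs an anti-chicken secondary.

First get the tissue back into buffer. For CUBIC or another aqueous method, wash in several changes of PBS over a day. If it's in DBE, wash it out with 100% methanol, then rehydrate through 80, 60, 40 and 20% into PBS, allowing 30 to 60 minutes each.

Reblock, then incubate in donkey anti-chicken Alexa 647 at about 1:500 for two to three days at your usual temperature. Spin the antibody first to remove aggregates. Wash for a day and clear again. There's no need to strip the anti-rabbit.

Since the primary is new, try an offcut first, alongside some uncleared fixed ileum stained from scratch. If only the uncleared piece works, clearing has probably affected the bound antibody or epitope, so repeat both antibodies on the sample and use spare tissue if that fails. If neither works, titrate the primary, with a rabbit TH as a positive control if you have one.

Expect mostly fine, beaded sympathetic fibres around the ganglia and arteries, with few cell bodies. The perivascular fibres make a handy internal control. To see the whole plexus, add rabbit PGP9.5 with a secondary in another channel.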